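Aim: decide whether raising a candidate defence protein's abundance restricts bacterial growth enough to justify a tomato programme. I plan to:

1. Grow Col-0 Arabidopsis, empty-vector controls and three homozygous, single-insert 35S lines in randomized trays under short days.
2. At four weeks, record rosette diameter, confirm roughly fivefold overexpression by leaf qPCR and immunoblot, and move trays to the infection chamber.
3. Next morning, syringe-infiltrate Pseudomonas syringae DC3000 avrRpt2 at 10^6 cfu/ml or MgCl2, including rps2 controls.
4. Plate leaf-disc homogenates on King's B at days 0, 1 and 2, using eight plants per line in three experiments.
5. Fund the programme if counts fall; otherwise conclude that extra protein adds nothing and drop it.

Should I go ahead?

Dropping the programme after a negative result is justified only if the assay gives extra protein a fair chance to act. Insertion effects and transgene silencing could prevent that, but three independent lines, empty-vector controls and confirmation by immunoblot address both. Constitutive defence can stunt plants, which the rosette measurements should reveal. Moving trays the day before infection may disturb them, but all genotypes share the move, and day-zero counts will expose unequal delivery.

Will the lines still have extra protein while the bacteria are growing? The fivefold figure comes from healthy leaves. AvrRpt2 triggers strong immunity in Col-0, and a defence gene may well be induced as part of it, allowing the controls to catch up. Steady 35S output is also only an assumption in such tissue, and results on that differ between laboratories. Equal counts could therefore reflect similar protein levels and say little about the value of having more.

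The experiment should go ahead with one addition. Sample infected and mock leaves from Col-0 and the three lines at 14 to 20 hours and at each count, measuring native plus transgenic product by qPCR and immunoblot. Unchanged counts justify dropping the candidate only if infected lines still clearly exceed infected Col-0. Otherwise the question remains open.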